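Locking an uncertain part of a model pushes its error into the parts still allowed to move.

People's memories of a dot's position drift toward certain regions of a picture. An analyst who stipulates four attracting points will get four, even if there are more. The fitted locations shift to cover for the missing ones, merging neighbouring regions.

Likewise, software that sorts animal movement into behavioural states may be told that variation is Gaussian. Unable to treat an extreme frame as a stray, it invents a change of behaviour. In both cases, a stipulation ends up looking like a finding.

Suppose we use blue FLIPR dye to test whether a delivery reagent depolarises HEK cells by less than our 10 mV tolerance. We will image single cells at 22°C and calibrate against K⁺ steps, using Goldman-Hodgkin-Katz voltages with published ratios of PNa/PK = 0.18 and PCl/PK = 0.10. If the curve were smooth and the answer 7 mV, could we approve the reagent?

Two inputs come from other people's cells and cannot move, so the fit must put any mismatch elsewhere. They correspond to the stipulated count and distribution, while the dye's apparent charge, z, does the compensating. Overstated ratios narrow the calculated voltage span, exaggerate sensitivity and shrink every response, however smooth the curve. With |z| at 1.4, that 7 mV would mean about 14. Approval must wait for these steps.

1. Refit the raw data by Nernst, regressing ln(F/F0) on ln K⁺ above 10 mM with an intercept. The slope is −z. This can match clamp within about 10%, provided K⁺ dominates, which is not assured in HEK cells.
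2. Compare z with −0.7. A magnitude of 1 or more suggests underestimated changes.
3. If the magnitude is well below 0.6, verify electrically, since changes may be overestimated twofold or more.
4. With an acceptable z, calculate ΔV = (25.4 mV/|z|) × ln(F/F0), and apply the tolerance.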